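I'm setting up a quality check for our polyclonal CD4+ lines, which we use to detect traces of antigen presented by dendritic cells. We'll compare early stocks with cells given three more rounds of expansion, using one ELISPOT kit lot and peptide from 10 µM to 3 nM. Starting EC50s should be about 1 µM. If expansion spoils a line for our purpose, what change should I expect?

Your check describes a mixture as a whole, while its usefulness may rest on a small fraction. When that fraction changes and everything else stays put, an overall measure hardly moves. Something similar probably explains why worm scavenger cells, which gather a tagged peptide from many neurons, can fail to brighten when just a few release more.

Your trace detection may depend on rare high-avidity clones, whereas EC50 reports the majority. If expansion removes those clones, expect only a small rise, perhaps within assay noise. A spoiled line could pass.

Look instead for loss of the low-dose tail. Take both titrations down to 10 pM, with 30,000 cells per well in duplicate and several blanks. Record the lowest concentration that still gives twice background before subtraction, which should rise markedly if the sensitive clones go. Halving the overall response would itself raise it about twofold, so before blaming lost avidity, compare backgrounds and overlay the curves as percentages of their own top responses.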